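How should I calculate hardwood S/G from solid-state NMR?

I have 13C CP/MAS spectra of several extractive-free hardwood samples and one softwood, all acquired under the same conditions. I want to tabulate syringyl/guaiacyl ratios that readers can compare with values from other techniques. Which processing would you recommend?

Use three constrained peaks: syringyl at 153 ppm and guaiacyl at 148.5 and 146.5 ppm. Settle their positions, widths and shapes on one typical hardwood, then free only the amplitudes for each sample. Report syringyl area over combined guaiacyl area.

This generally agrees with HSQC and pyrolysis mass spectrometry far better than subtracting your softwood would. Subtraction keeps the approximate order but yields compressed, roughly halved ratios, probably because the softwood's own 153 ppm shoulder takes away syringyl signal. That may not hold everywhere, so compare a few of your samples with HSQC.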